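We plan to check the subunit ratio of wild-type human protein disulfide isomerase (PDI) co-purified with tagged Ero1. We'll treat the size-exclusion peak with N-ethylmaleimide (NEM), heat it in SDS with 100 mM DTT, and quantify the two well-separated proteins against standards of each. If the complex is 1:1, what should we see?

You have a bond that can go on reacting during sample preparation, and such samples tend to lose their starting form before anyone measures it. Neutrophils in chilled cattle blood, for example, keep dying while they await analysis.

In PDI, a resolving cysteine apparently shelters from NEM and then breaks the disulfide to Ero1 on unfolding. That makes linkage on a nonreducing gel a lower bound. To mislead you, though, it must change the quantity you want. You are counting chains, and your DTT will separate them deliberately. A bond broken by PDI yields the same two chains as one broken by DTT.

Expect two monomer bands in equal molar amounts, although their raw intensities may differ. Run the gel as planned, read each band's mass from its own standard curve, and divide by molecular weight before taking the ratio.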